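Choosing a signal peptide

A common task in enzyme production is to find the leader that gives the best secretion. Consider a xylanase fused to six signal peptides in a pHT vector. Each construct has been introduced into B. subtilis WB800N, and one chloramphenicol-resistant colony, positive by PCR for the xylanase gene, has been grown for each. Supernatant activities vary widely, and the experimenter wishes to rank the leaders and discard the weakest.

Such a ranking assumes that all six clones carry replicating plasmid, which has not been shown. The WB800N chromosome contains pBR322-derived DNA, including bla, the ColE1 origin, part of tetA, and a neo-disrupted cat. A pHT vector can recombine there, producing a resistant, insert-positive clone with reduced gene dosage. A good leader may then look poor. Amplifying bla or ColE1 cannot help, since the host supplies both templates.

The simplest remedy is to compare the constructs in a remnant-free host such as KO7. Otherwise, restreak several colonies per construct and miniprep them, together with untransformed WB800N, after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Compare uncut and digested samples with the input DNA on a gel. Admit a clone to the ranking only if it shows free plasmid and the full restriction pattern, both lacking in the host. Assay these clones, then repeat the plasmid check on the harvested cultures.

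Leaders can truly differ severalfold, and the yield penalty of integration is unmeasured. Low activity alone therefore cannot distinguish the two explanations.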